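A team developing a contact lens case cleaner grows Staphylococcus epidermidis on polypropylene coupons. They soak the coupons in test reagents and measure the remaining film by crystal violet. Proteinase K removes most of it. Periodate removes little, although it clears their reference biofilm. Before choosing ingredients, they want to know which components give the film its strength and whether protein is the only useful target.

Begin with the signal. Blank-corrected absorbance tracks attached material, so percentage removal is R = 100 × (1 − treated/control), where the control receives matching buffer. Near background, this ratio is meaningless.

A large R requires two things: the film must need the reagent's target, and the reagent must destroy that target's ability to hold. A small R means that at least one condition failed, without saying which.

For periodate acting on poly-N-acetylglucosamine (PNAG), the second condition can fail. The likely reason is that oxidation opens rings while leaving the chain continuous. Clearing a reference film does not guarantee the same effect on another.

Now consider two films, one needing only protein and one needing both protein and PNAG. Proteinase K removes both, and periodate may spare both. Separating them requires a reagent that severs PNAG, namely dispersin B. The procedure follows from this.

1. Expose replicate washed coupons to 20 µg/ml dispersin B for 30 minutes at 30°C.
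2. Expose others to 100 µg/ml proteinase K in 20 mM Tris, 100 mM NaCl, pH 7.5, for two hours at 37°C.
3. Stain, calculate R, and compare it with replicate spread and with films known to need or not need PNAG.
4. Measure production separately. Boil equal amounts of cells in 0.5 M EDTA for five minutes, digest the supernatant with proteinase K, and probe a dot blot with anti-PNAG antibody.

If both enzymes work, the matrix is mixed and the cleaner has two targets. Dispersin B alone indicates PNAG dependence. Protease alone indicates PNAG independence when the blot is negative, whereas a positive blot shows PNAG without a proven structural job. If nothing works, the question remains open.

Periodate resistance appears in some laboratories and not in others, and microtiter behavior may not transfer to coupons. Check by treating extra coupons with 10 mM sodium metaperiodate in 50 mM acetate, pH 4.5, for two hours at 37°C. A blot-positive film that survives this but releases with dispersin B is one that periodate missed.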